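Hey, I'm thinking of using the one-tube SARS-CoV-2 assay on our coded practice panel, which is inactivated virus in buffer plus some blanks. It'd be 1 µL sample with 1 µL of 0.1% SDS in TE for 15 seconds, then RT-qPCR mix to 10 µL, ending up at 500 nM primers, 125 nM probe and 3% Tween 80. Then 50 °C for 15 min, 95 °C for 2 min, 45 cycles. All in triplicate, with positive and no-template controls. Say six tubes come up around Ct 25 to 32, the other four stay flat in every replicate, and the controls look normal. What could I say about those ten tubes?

Let's begin with what RT-qPCR was designed for, which is purified RNA. It relies on accessible template, few nucleases and no enzyme inhibitors. Our panel comes close: SDS opens the viral envelope, helped by the subsequent heating, and virus in buffer lacks the mucus and heavy RNase load of a swab.

The one inhibitor we add is SDS, so could it be silencing four tubes? One microlitre of 0.1% in 10 µL gives 0.01%. That could trouble an unprotected polymerase, but we have 3% Tween 80, a 300-fold excess by weight, which takes SDS into mixed micelles. Every tube also gets the same dose, and six amplify at Ct 25 to 32. To erase a comparable sample within 45 cycles, inhibition would have to be drastic and confined to those four tubes, which is implausible in a common buffer.

We do sample just 1 µL, so a very dilute specimen could be missed. Near the detection limit, though, we would often see scattered late signals, whereas these tubes are flat in every replicate.

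So we can call six tubes positive for SARS-CoV-2 RNA and four not detected, most likely the blanks, with decoding as the final check. The seven-cycle spread suggests roughly a hundredfold range in RNA among the positives, assuming good efficiency. Absolute copy numbers would need standards, and performance on real swabs would need its own test.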